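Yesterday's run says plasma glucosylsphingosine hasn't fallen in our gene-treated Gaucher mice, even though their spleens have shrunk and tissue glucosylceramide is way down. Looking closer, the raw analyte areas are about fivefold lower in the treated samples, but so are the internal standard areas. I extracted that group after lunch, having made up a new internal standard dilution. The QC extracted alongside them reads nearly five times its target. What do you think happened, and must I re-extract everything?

Your new internal standard was almost certainly about fivefold too dilute, and the treatment probably worked. Too little standard inflates every analyte-to-standard ratio, which would both push the QC to five times its target and hide a real fivefold fall in glucosylsphingosine. Poor recovery or ion suppression would lower analyte and standard together, leaving the QC near target.

The quickest check is that QC's raw areas. A normal analyte area with a fifth of the usual standard area points to underspiking. Then dilute the old and new working solutions identically and inject each in triplicate. If the new one is fivefold weaker, check your notes for a wrong stock or dilution step. If they match, you probably added too little, perhaps with a pipette left at 10 µL instead of 50 µL.

You don't need to re-extract everything, since the morning samples stand if their QCs passed. If you have spare plasma, repeat the afternoon group with verified standard, a fresh curve and low, middle and high QCs. Include three or four untreated samples to show that the batches agree. That is what I'd do for publication.

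If plasma is short and the new solution proves to be the culprit, keep it. Use it to extract a fresh curve and QCs, then run those with your existing afternoon extracts. Its exact concentration doesn't matter as long as calibrators and samples receive the same amount and the peak integrates reliably. The original afternoon QC should then read within about 15% of target.

Failing both, divide the treated results by the measured difference between the solutions, or by the QC bias if volume was the problem, and report them as corrected estimates. Don't top up the finished extracts, because standard added now can't account for extraction losses.

Next time, make enough working standard for the whole study and randomize extraction order, so that a batch error can't line up with treatment.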